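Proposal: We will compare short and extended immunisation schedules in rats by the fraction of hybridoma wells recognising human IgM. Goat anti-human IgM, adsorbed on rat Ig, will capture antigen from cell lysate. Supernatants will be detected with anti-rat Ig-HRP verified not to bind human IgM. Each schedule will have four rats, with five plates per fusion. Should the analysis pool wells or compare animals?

Review: The obvious concern, conjugate binding to the human antigen, is covered by your verification.

Less obviously, the groups may differ in a sample component that resembles the capture reagent's target. If it is caught directly and then detected, a difference in composition passes for a difference in specificity, and replication only makes the error more convincing.

Short schedules tend to yield more IgM secretors, so yours could win undeservedly. With mouse hybridomas, anti-human IgM serum can bind the rodent IgM after adsorption on mouse Ig, making secretion alone sufficient for a strong anti-Ig signal. Probably the mostly IgG adsorbent spares cross-reactive anti-μ antibodies. For rats this is a suspicion that needs testing.

Compare animals, but first establish what counts as a hit. Apply irrelevant rat IgM to coated and uncoated wells without lysate, where signal confined to coated wells would reveal the problem. Add a detector that disregards IgM. For mice that is protein G-HRP, over an F(ab')2 coat to stop it binding goat Fc. Because protein G binds some rat subclasses weakly, an Fcγ-specific anti-rat conjugate should suit you better, provided irrelevant IgM reads at background and a known IgG binder is positive. Analyse each rat's fraction of lysate-dependent IgG hits, and score IgM wells separately on directly coated antigen.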